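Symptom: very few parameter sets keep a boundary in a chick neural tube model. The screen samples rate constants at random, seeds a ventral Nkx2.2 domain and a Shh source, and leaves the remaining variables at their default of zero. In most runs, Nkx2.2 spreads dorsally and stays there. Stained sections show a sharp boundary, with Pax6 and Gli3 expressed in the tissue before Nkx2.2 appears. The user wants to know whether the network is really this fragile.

Likely cause: the simulated tissue begins without repressors that the embryo already has. While Pax6 and the Gli3 repressor build up, Nkx2.2 can turn on in the wrong cells and then keep Pax6 off. This can discard most of the workable sets.

Remedy: take the equations for all species expressed beforehand, and isolate them in a single cell without Shh or Nkx2.2. Find where their derivatives vanish, using a root finder and several guesses to check uniqueness. Repeat this for every parameter set, because a shared background value would create transients of its own. Load the result into all cells outside the seeded domain. Leave at zero anything truly absent or whose induction you are testing.

Confirmation: compare steady-state regulator levels with their half-maximal constants on each side of the boundary. If many sets satisfy these thresholds yet lose the boundary, suspect initialization. Rerun identical sets both ways and report both fractions, as the gain in this tissue cannot be assumed. The solved background is an approximation, and it also makes the target easier to reach.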